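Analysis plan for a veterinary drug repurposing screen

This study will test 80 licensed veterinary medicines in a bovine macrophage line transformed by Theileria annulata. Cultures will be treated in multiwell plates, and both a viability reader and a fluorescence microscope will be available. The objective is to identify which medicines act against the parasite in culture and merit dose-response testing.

The primary outcome will be parasite nuclei per host cell, measured for all 80 medicines. Viability will play no part in selecting wells for imaging. Transformed macrophages can grow normally for days despite a loss of parasites comparable to that caused by buparvaquone, so selection on host survival can exclude active compounds.

Each medicine will be applied at 10 µM for 48 hours. Every plate will carry vehicle and 50 ng/mL buparvaquone. After DAPI and anti-H3K18me1 staining, host cells and parasite nuclei will be counted in 30 fields per condition. Nuclei per cell will be expressed as a fraction of the vehicle value and interpreted as load, since staining does not establish parasite survival.

Plates on which buparvaquone fails to lower the load will be repeated. On valid plates, medicines matching vehicle will be reported as giving no reduction at this concentration and duration. Those lowering both load and host numbers will undergo toxicity testing in uninfected cells. Those lowering load by both stains with host numbers preserved will proceed directly to dose-response testing.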